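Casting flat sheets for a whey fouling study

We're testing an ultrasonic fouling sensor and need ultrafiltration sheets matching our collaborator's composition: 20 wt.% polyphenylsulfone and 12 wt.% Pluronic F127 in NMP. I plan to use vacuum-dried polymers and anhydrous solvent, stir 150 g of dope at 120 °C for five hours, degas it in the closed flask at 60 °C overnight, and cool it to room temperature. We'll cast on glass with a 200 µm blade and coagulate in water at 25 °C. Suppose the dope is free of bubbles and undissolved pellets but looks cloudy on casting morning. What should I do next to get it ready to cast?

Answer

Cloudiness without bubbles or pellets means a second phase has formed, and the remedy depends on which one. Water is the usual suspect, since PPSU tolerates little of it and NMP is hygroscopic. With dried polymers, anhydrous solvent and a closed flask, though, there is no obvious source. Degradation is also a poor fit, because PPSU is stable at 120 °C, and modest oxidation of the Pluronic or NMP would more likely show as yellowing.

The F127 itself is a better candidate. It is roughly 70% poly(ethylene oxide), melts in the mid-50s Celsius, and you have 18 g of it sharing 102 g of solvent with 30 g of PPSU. It could be crystallising, which warmth would reverse, or separating from the PPSU as a second liquid, which in polyether mixtures can get worse with heat. Is there any evidence that this dope was clear while hot? You haven't reported any, so I can't assume that cooling caused the haze.

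Reasoning won't settle the direction. What has been found experimentally for this blend, though only for a narrow choice of grades, is that your composition demixes on heating and is already past its limit at room temperature. A warm hold is therefore unlikely to clear it, whereas deep chilling and a return to ambient tends to give a clear, temporarily stable solution.

I would put the sealed flask at about −16 °C, trying overnight first, even if it gels. Let it come back to 20–25 °C unopened and unheated, and cast promptly with an unheated plate and blade once it is transparent and free of lumps. If haze remains, chill it for longer before changing the recipe.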